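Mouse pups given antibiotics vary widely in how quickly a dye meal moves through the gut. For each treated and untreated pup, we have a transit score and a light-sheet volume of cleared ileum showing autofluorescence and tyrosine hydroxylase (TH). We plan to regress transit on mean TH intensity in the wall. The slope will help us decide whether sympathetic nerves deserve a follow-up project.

The slope is only as trustworthy as each pup's TH value. Write that value as

X = T − P + N.

T is the mean in complete wall. P is the probable reduction when outer muscle peels off and carries away the myenteric plexus. N is the increase from bright nerves entering from the mesentery.

If the error E = N − P is independent of T and transit, then approximately

fitted slope = true slope × Var(T) / [Var(T) + Var(E)].

Random dissection damage thus flattens a real relationship. If treated gut peels more readily and also has different transit, damage can instead create a relationship. Adding pups fixes neither problem.

An ordinary autofluorescence outline leaves both errors in place. Peeled gut can look whole by eye and nearly whole in micrographs, while adhering nerves are easily missed without TH. Remove the errors before fitting, blinded to treatment and transit.

1. Render each entire segment as 3D surfaces from both channels, and search every side for muscle edges and bare submucosa.
2. Keep only wall with complete myenteric and submucosal plexuses, settling doubts in slices. This addresses P. Drop segments without such wall, but retain faint staining in intact layers, which may belong to T.
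3. With TH showing, cut away nerves identified by their path from outside, rather than by brightness. This addresses N.
4. Omit mucosa and lumen, then recheck the mask in 3D.
5. Calculate X as summed original TH intensity within the mask divided by mask volume.
6. Fit the regression using matched ileal sites processed together, accounting for treatment.

The sizes of P and N have not been established. Before committing to the project, compare excluded fractions between groups and refit with no trimming and with slightly different trimming. Even a stable slope may reflect enzyme content per axon, so linking transit to fiber density also requires fiber length from the same region.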